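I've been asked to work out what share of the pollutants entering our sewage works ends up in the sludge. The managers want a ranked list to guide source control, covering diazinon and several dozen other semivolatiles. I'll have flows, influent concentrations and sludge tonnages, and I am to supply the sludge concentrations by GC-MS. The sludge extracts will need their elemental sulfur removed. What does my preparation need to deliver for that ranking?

Sulfur cleanups lose different compounds to very different degrees, even when their typical recoveries match. In solvent, copper granules and tetrabutylammonium (TBA) sulfite both typically return 85–90%, yet the worst tenth falls under about 80% with granules and under about 50% with sulfite. Such losses would understate the sludge shares and could reorder my ranking.

So I won't dismiss copper over EPA's caution about powder and pesticides. Coarse granules leave about 80–90% of diazinon in clean solution.

I'll activate 10–40 mesh copper (at least 99.9%) with concentrated hydrochloric acid and rinse it three times each in ultrapure water, methanol and dichloromethane. I'll add half teaspoons until fresh metal stays untarnished, refrigerate overnight, and add more if tarnishing continues.

I can't assume those recoveries for sludge. I need triplicate working-level spikes in real extract before cleanup, a treated unspiked aliquot to subtract, a treated blank, and calibration that accounts for matrix. If enough of each spike returns and the sulfur peak at m/z 64 and 256 is gone, I'll use copper for the ranking. Otherwise, I'll test sulfite on fresh extract and take the better performer.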